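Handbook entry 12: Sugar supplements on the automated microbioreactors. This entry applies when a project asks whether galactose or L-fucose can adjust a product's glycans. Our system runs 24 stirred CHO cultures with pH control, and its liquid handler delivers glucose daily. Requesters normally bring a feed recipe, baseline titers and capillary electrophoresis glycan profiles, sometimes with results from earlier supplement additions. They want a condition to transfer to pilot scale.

1. Include sugars that previously failed as boluses. Small additions over full glucose can miss effects that appear when the sugar supplies much of the feed.
2. Program each feed as a split. For usual glucose mass S and fraction f, deliver f × S of test sugar and (1 − f) × S of glucose. Divide each by its stock concentration to get volumes.
3. Use 10, 21, 42 and 83% galactose or 8, 17, 33 and 67% fucose, plus glucose-only controls, because the useful share may be large.
4. Apply the split at every feed from day 4 to sustain exposure.
5. Track glucose, viability and osmolality. If glucose runs out, lower f, since automatic top-ups alter the ratio.
6. Add vessels given matching test sugar doses and timing over full glucose. Findings differ among laboratories and glucose competition is unproven, so check whether replacement matters here.
7. Transfer the lowest fraction that shifts glycans enough at acceptable titer. Heavy fucose feeding can cost about a fifth of the product.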